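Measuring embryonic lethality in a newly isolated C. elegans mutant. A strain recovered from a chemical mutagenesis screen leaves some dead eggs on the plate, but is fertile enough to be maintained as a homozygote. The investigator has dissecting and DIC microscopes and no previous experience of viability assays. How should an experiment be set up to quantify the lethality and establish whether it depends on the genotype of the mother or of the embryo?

Count hatching from individual mothers, then use crosses to separate the two genotypes.

1. Single ten L4 hermaphrodites each of mutant and parental strain onto plates with small, thin lawns at 20°C.
2. Transfer them every 12 to 24 hours until laying ends.
3. Count unhatched eggs 24 hours after each transfer, and larvae a day later. Exclude unfertilized oocytes, which look brownish and lack shells.
4. Divide dead eggs by dead eggs plus larvae for each mother. Wild type gives about 1% or less.

Next, score these alongside selfed mutants:

1. Mate mutant hermaphrodites to fluorescently marked wild-type males, scoring once the progeny are nearly all marked. Unchanged lethality suggests a strict maternal effect, while rescue shows that a paternal copy or wild-type sperm suffices.
2. Self the heterozygous daughters. A recessive zygotic defect gives about a quarter of the homozygous strain's lethality, whereas a maternal effect gives background levels. If both tests show full rescue, either maternal or zygotic product is probably enough.
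3. Mate mutant males to feminized animals, such as fog-2, to check for a sperm defect.

Backcross about four times before collecting final numbers, and try 15°C and 25°C, since stronger lethality makes the crosses easier to interpret. Use DIC on embryos mounted on 2% agarose pads to see when they arrest.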